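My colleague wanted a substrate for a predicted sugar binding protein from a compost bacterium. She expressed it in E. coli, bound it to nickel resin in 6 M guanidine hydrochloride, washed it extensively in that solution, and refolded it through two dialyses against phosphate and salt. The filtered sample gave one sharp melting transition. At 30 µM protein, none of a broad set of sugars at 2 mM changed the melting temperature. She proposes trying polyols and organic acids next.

The guanidine wash is the important detail, because it means that the protein was unfolded while small molecules from the culture were rinsed away. Her refolding buffer then supplied no sugar.

A flat screen deserves suspicion when a binding protein has stayed folded from cell to assay. Such a protein can bring a host metabolite along in its pocket and fail to respond to its real ligand until it has been exhaustively dialysed. Here there was no intact pocket to carry anything through the column, so further stripping would only cost time and material.

I agree with her plan. She should screen the new compounds at 1–2 mM, keep the protein concentration unchanged, and take shifts of about 2 °C or more to isothermal titration calorimetry, together with related compounds. The sharp transition indicates folded material, although it cannot prove that the site formed correctly. Her present result can be recorded as no detectable stabilisation by the sugars tested, and the next plates can go ahead.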